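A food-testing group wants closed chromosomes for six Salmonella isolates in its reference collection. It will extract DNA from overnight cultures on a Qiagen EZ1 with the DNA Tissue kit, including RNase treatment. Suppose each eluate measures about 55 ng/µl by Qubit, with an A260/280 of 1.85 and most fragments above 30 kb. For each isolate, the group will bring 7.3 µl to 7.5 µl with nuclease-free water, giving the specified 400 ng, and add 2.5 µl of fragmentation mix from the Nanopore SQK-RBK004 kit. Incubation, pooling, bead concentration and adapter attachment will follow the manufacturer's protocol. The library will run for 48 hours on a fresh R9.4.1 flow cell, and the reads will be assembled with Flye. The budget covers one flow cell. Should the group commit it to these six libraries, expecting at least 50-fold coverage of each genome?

Six Salmonella genomes of about 4.8 Mb need roughly 1.5 Gb for 50-fold coverage. A healthy R9.4.1 run usually gives several times that, which leaves room for uneven barcodes and unclassified reads. Fragments above 30 kb should yield plenty of reads spanning the ribosomal operons, even after the transposase cuts them. The input is right too, since 7.3 µl at 55 ng/µl is about 400 ng, and Qubit is little affected by leftover RNA.

All of that margin depends on the fragmentation reaction working, and I notice that 7.3 of its 10 µl will be untreated eluate. The 0.2 µl of water dilutes almost nothing. What else is in that eluate? The EZ1 binds DNA to magnetic silica in chaotropic salt and washes it with alcohol-containing buffers, so some carryover is possible. An A260/280 of 1.85 argues against much protein but says little about guanidine salts or ethanol, and neither Qubit nor fragment length would reveal them. DNA that performs well as a small addition to a PCR can still inhibit an enzyme when it makes up nearly three quarters of the reaction.

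If the transposase is inhibited, few molecules will receive the barcoded ends to which the sequencing adapter attaches. The protocol's bead step comes after that reaction, so it would remove the contaminant too late and recover plenty of DNA that cannot be sequenced. The group would see mostly idle pores, and yield could fall well below 1.5 Gb. All six samples share the extraction method, so they would probably suffer together.

I can't tell that these eluates are inhibitory, and they may work. But none of the measurements tests for it, there is only one flow cell, and a cleanup costs under an hour and some DNA.

I would not commit the cell to the libraries as described. I would first bead-purify each eluate, elute in a smaller volume of 10 mM Tris, and requantify to restore the 400 ng input. With that done, I think 50-fold coverage of all six is likely.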